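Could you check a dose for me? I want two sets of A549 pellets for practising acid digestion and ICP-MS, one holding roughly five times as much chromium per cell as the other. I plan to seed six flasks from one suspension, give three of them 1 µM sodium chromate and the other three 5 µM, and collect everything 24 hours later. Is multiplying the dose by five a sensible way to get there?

Yes. Medium concentration would mislead you if one set were passaged in chromate for weeks, since A549 cells kept that way at 1 µM hold only about a third of their one-day chromium at harvest. Your flasks all get the same 24 hours, and one-day uptake is roughly proportional to dose over this range. The ordinary calculation applies: new dose = original dose × desired fold increase, or 1 µM × 5. Keep the medium volumes and washes identical, count each pellet before digestion, and go ahead with 1 and 5 µM.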